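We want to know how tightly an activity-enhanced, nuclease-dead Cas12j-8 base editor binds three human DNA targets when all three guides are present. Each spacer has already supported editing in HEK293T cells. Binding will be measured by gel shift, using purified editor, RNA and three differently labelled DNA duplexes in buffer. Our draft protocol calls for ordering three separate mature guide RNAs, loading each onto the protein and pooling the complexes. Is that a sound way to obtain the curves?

A guide-directed signal arises only when the protein holds a usable guide, so the right RNA format depends on what can make that RNA usable in its surroundings.

Active Cas12j processes a repeat-spacer transcript with the same RuvC site that cuts DNA. Disabling the site removes both activities in vitro. In transfected HEK293T cells, engineered dead Cas12j-8 editors nevertheless work well from plain three-spacer arrays, so building in guide-release elements there can be wasted effort. How those guides become functional is unknown.

This assay contains only purified protein, RNA and DNA in buffer. Whatever the cell may contribute is absent, and the protein cannot be expected to cut an array. A weak shift with an array could therefore mean either weak binding or poorly usable RNA. Separate mature guides remove that ambiguity, so the draft protocol is right.

1. Order the three mature guides and check their integrity on a denaturing gel.
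2. Load the editor with a slight excess of each guide in separate tubes, then pool equal amounts of the complexes.
3. Titrate the pool against the duplexes, keeping each duplex well below its expected dissociation constant. Confirm that longer incubation does not change the result.
4. Include each complex alone, protein without guide and a non-target duplex to reveal interference or nonspecific binding.
5. For each label, calculate the bound fraction as f = bound signal / (bound signal + free signal).
6. Fit the curve. At equilibrium, Kd = C × free DNA / bound DNA, where C is the concentration of free matching complex. Rearranging gives f = C / (Kd + C). With DNA scarce, C is approximately the amount of that complex added per unit volume, or one third of the pool concentration.

Report the constants as apparent values unless you have measured the active fraction of each complex.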